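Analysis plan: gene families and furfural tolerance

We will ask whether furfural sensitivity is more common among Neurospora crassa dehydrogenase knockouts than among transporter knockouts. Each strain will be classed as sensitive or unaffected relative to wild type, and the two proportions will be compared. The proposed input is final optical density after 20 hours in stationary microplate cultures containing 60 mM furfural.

Proportions based on final density could undercount sensitive strains and distort the family comparison, because a knockout that struggles on furfural agar can appear unaffected in these wells. We will therefore use both formats at 0, 15, 30 and 60 mM and score lag and growth separately. Agar extension, followed for several days, will be divided by each strain's untreated rate. Germination will be counted at four and six hours with and without 30 mM. Any reproducibly worse furfural response than wild type's will place a strain in the sensitive class before we compare families.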